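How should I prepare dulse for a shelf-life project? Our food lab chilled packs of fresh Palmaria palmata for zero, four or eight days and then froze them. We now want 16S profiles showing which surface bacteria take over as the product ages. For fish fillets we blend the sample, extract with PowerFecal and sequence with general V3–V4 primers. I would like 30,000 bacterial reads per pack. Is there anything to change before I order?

Change how you collect the bacteria. Unlike fish, dulse has chloroplasts, and general 16S primers amplify their DNA. Blending releases it along with PCR inhibitors, and even swabbing ruptures surface cells.

Submerge 1.5–5 g of thawed, evenly cut frond, without holdfasts or growing margins, in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir). Buffer alone detaches little. After two hours at 180 rpm and 25 °C, centrifuge for 15 minutes at 300 × g. Transfer the liquid and spin it for 10 minutes at 10,000 × g and 4 °C. Extract this pellet with a bead-free kit such as GeneJET Genomic, because PowerFecal tends to give more chloroplast reads.

Red algae can still lose roughly two fifths of their reads to chloroplasts. Order your target divided by (1 − f), where f is the chloroplast fraction. Assuming 0.4, you need 50,000 reads per pack.

Support for this approach is narrow, so measure f on triplicates of fresh and aged dulse, alongside reagent blanks. Then treat every pack identically, since recovery methods shift taxon abundances.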